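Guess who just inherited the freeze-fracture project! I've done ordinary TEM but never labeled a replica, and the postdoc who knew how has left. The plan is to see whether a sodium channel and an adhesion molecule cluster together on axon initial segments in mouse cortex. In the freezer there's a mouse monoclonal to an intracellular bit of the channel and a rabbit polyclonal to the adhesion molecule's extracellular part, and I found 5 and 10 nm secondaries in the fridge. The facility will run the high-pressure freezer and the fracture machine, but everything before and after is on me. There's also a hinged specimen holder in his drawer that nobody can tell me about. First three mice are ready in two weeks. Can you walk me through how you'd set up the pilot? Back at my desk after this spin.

Plan around one catch: your antibodies will probably label opposite halves of the split membrane. Intracellular epitopes normally label on the P-face and extracellular ones on the E-face. The hinged holder is probably a double-replica device for keeping both halves, so show it to the facility now.

Matching halves is slow, and an anchored adhesion molecule may stay with the P-face, hiding its ectodomain. I'd order a rabbit antibody to its cytoplasmic tail for same-face labeling, keeping paired replicas as the fallback.

Perfuse with 2% paraformaldehyde in 0.1 M phosphate buffer, cut 130 µm slices, and step up to 30% glycerol overnight. After replication, digest in 2.5% SDS, 20% sucrose and 15 mM Tris, pH 8.3, for 18 hours at 80 °C. Wash, block in 5% BSA for an hour, and apply primaries at 1 to 5 µg/ml overnight at 15 °C. Follow with secondaries at 1:30 overnight, checking that one is anti-mouse and the other anti-rabbit. Rinse in water and mount on coated grids.

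Use mouse one for single labels, primary omissions and mismatched secondaries, then double label the others. Inspect both faces in the single labels and plan around the one that labels specifically, since an antibody raised against an extracellular region can occasionally label the P-face. Find initial segments as channel-rich processes leaving pyramidal somata, image about ten per mouse, and compare distances between the two gold sizes with randomized positions.

Practice transfers on spare replicas first, because they shatter easily and must stay wet.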